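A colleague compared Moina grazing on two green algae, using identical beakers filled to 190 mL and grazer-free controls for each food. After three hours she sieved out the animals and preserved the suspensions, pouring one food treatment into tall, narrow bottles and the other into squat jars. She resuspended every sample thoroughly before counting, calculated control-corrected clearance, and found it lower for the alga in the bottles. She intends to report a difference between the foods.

Her reading is sound. Tall and squat containers bias a comparison when animals feed in them, because a greater water depth relative to diameter slows cladoceran swimming and reduces clearance. These bottles and jars were filled only after the Moina had been removed. All grazing took place in matching beakers at one depth, so shape could not have favoured either food, and resuspension dealt with settling during storage. She should report the difference with its confidence interval, treating each beaker as a replicate. No extra comparison of containers is needed.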